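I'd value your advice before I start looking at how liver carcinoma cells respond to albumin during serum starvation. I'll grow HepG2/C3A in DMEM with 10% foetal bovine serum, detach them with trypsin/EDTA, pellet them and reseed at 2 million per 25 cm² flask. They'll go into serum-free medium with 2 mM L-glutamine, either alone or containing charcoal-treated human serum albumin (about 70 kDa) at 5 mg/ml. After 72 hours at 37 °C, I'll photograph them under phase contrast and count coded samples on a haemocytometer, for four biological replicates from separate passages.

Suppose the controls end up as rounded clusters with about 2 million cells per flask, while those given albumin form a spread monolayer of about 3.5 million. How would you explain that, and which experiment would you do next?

Albumin carries lipids, scavenges oxidants and buffers harmful substances, so it replaces some of what cells lose without serum. Charcoal strips most of its fatty acids, making lipid delivery a less likely explanation. Going from 2 to 3.5 million requires division, so albumin is supporting net growth as well as spreading. The unchanged control count could mean either arrest or division balanced by death.

I'd next measure EdU incorporation and DNA content alongside annexin V staining at 24, 48 and 72 hours, including floating cells. Let both groups attach in serum before washing and switching media, which will show whether albumin promotes cycling or survival beyond any help with attachment.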